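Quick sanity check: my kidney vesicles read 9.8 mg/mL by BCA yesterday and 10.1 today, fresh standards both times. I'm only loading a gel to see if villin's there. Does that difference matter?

No, that's a 3% difference, well within normal day-to-day variation for a BCA. Call it 10 mg/mL and run the gel.

For a villin western, 10 to 20 µg per lane is plenty. That's only 1 to 2 µL of your stock, so dilute some to 1 mg/mL in sample buffer and load 10 to 20 µL for easier pipetting. Look for the band at about 93 kDa.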